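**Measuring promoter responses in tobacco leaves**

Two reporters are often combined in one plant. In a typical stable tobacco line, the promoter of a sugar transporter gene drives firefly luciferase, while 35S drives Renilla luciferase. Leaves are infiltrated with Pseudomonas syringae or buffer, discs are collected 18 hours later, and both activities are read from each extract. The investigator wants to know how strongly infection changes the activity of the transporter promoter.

Dividing firefly by Renilla assumes that infection leaves Renilla unchanged. Yet 35S output can go down, remain steady or go up within a day of infiltration, and a halved denominator looks like twofold induction. Evidence for declines is limited, and the disagreement between laboratories is unexplained, so test the reference in your own material.

Use at least two independent lines, with wild type for background. Collect untreated leaves, then mock and infected leaves at every assay time. Express each luciferase separately against a reference demonstrated to be stable during infection, and measure its transcript too. Then calculate:

**Retention = Renilla in infected leaves / Renilla in time-matched mock leaves**

A value near one supports the usual normalisation at that time. Otherwise, report firefly against the validated reference. If both reporters fall, do not assume regulation specific to the transporter promoter.

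The same care applies when 35S overexpresses a plant gene. Infection may induce the native copy enough to abolish the transcript excess, so divide the total level in infected transgenic leaves by that in infected wild type whenever the phenotype is read.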